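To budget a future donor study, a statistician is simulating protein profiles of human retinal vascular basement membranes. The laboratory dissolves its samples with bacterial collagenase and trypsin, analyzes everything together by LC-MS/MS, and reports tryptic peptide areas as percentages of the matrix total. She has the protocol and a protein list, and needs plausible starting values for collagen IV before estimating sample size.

Protein area sums the identified peptide areas, so it depends on intensity as well as coverage. Collagenase removes searchable helical peptides but spares the terminal NC1 domains. Hence collagen IV area ≈ NC1 area + residual helical area, and discounting it by lost coverage can badly underpredict it. This mechanism is plausible but untested.

The predominant trimer contains two α1 chains and one α2, suggesting signals near 2:1. Simulate that ratio, with collagen IV area / matrix area around one sixth, an empirical starting value to verify in pilot runs.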